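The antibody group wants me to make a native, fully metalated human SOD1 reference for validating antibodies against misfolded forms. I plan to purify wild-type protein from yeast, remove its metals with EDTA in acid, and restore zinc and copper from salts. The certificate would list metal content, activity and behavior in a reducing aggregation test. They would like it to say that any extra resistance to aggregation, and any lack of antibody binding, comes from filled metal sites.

The step that catches my eye is the trip through acidic EDTA and back into metal salts. Human SOD1 comes out of that with most of its free cysteine labeling gone. My proposed certificate measures no thiols, so I could pass an altered protein as native, and an antibody might be distinguishing that alteration. Reloaded SOD1 has also been described as fully metalated and active yet unable to aggregate where as-isolated enzyme does. I need to earn the claim about metals.

First, I will reserve as-isolated and metal-free protein, and measure copper and zinc in those and the reloaded lot.

Second, I will label all three at 0.5 mg/ml using 3 mM fresh 5 kDa maleimide-PEG in 50 mM MOPS, 0.1 M NaCl and 1% SDS, pH 7. After 3 hours at 37 °C, I will compare shifts by SDS-PAGE. Oxidation is the probable reason for a loss, but this gel cannot identify the chemistry and can miss buried cysteine, so I will record simply labeling.

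Third, I will run the aggregation test on all three. If the reloaded lot resists while as-isolated protein aggregates, I will dialyze some extensively against 0.1 M sodium acetate and 10 mM EDTA at pH 3.8, confirm that the metals are out, and label again.

Fourth comes the deciding test. I will put that aliquot through the very same aggregation conditions, with my original metal-free protein as the positive control. If aggregation and labeling both recover, I can credit the metals. If only aggregation recovers, the credit applies to modified SOD1 alone. If only the control aggregates, my lot is lastingly altered.

Unless its thiol labeling holds up, I will not certify the reloaded lot as native. I will send the antibody group as-isolated protein, with its actual metal occupancy on the certificate.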